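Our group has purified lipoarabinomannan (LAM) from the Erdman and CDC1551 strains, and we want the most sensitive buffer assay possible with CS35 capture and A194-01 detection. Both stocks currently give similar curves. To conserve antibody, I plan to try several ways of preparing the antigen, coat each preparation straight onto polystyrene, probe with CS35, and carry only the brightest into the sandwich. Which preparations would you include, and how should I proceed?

That quick screen would probably reject your best candidate, base-treated LAM. Alkali removes the fatty acids that appear to hold LAM on polystyrene, so coated wells look weak. With antibody capture, that loss carries no net cost, and you can expect saturation at around one-tenth the concentration. The likely explanation is that alkali also clears succinate and other esters from terminal arabinan epitopes.

Screen in the sandwich itself:

1. Expose part of each stock to 0.25 N NaOH at 37 °C, trying 30, 60 and 120 minutes. Neutralize and desalt.
2. Prepare controls with premixed acid and base, then normalize everything by carbohydrate content.
3. On BSA-blocked wells coated with 10 µg/mL CS35, titrate twofold from 12.5 ng/mL, adding four lower dilutions for treated material.
4. After 90 minutes at room temperature, detect with 250 ng/mL biotinylated A194-01 and streptavidin-HRP.
5. Choose the shortest treatment that maximizes control EC50 divided by treated EC50, and measure detection limits separately.

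Support extends only to this pair with culture-derived LAM in buffer, so retest if either changes.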